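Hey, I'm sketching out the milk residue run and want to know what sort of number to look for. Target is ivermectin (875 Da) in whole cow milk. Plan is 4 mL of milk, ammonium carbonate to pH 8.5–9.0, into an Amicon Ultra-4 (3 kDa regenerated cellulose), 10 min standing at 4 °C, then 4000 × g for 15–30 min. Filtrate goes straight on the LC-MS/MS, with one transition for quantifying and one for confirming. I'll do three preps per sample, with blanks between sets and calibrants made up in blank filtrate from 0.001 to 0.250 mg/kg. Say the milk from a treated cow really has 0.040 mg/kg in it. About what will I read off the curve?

Let's follow the ivermectin through the tube. At 875 Da it is below the cutoff, but only freely dissolved molecules can cross. Ivermectin is very lipophilic, so in whole milk nearly all of it sits in fat globules or on proteins, both of which the membrane retains. Does our pretreatment release it? It stays neutral at pH 8.5–9.0, and ten cold minutes won't draw it out of the fat. We could then lose some of the small free fraction to the membrane and plastic.

Now let's look at the curve. We spike the calibrants after filtration, so they correct for ion suppression but never experience those losses. To read near 0.040 mg/kg, we'd need almost all the drug to pass, whereas a rough expectation is a few percent or less.

So we should expect a reading near zero, roughly 0.001 mg/kg or below and quite possibly a non-detect, even with an excellent curve and agreeing preps. Instead, we should extract the whole milk with acetonitrile, clean up as needed, and calibrate with blank milk spiked before extraction, ideally adding deuterated ivermectin at the start.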